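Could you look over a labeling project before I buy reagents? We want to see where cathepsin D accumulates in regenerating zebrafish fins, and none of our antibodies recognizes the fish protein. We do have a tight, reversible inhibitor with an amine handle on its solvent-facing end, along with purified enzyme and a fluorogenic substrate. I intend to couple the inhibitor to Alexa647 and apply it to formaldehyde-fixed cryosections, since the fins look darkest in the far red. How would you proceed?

An inhibitor stain reports binding of the whole conjugate, and the dye makes up roughly half of that molecule. Changing the dye can shift potency by two orders of magnitude even when the handle faces solvent, so settle binding before worrying about background.

1. Make the Alexa488 version first, and Alexa568 too if material allows. These sulfonated rhodamines are a better opening bet than the cyanine Alexa647. That advice comes from narrow experience with BACE1, and your enzyme may rank them differently.

2. Run inhibition curves for each conjugate and the parent in one assay. Add wells containing probe alone, because its fluorescence can be mistaken for product.

3. Calculate the fraction of enzyme occupied, c/(c + Kd), for free probe concentration c. Reaching 90% takes nine times Kd, and IC50 gives only an approximation of Kd.

4. Titrate on fixed fin sections, with unfixed material alongside. If only the unfixed material stains, try labeling before fixing.

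5. Preincubate neighboring sections with about 2 µM unlabeled inhibitor and confirm that staining disappears.

Let autofluorescence decide only among the probes that pass.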